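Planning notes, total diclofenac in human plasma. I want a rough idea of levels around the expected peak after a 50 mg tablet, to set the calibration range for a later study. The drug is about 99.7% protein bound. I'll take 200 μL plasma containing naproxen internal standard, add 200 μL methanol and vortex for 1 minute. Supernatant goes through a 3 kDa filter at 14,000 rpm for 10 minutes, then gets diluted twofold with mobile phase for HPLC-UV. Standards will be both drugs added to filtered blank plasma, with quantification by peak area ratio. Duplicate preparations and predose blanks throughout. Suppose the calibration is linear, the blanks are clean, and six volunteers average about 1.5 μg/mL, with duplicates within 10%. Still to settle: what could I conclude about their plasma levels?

Let's start with what the detector sees, which is UV absorbance from whatever passes the filter and elutes at the diclofenac position, divided by the naproxen signal. Our standards contain no binding protein, so we need to ask whether the real samples leave drug behind with theirs.

If binding survived intact, only 0.3% would pass. A total of 1.5 μg/mL would give about 4.5 ng/mL free, or roughly 1 ng/mL after our fourfold dilution, which ordinary HPLC-UV would struggle to see. We would hardly get measurable peaks with close duplicates. But we have made the sample 50% methanol before filtering, which disrupts albumin binding and keeps diclofenac soluble. Some protein may escape precipitation at that ratio, but the filter removes it, and the methanol also discourages adsorption to the membrane.

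Some drug could still be trapped in the pellet. Naproxen, another strongly albumin-bound acid, goes through the same steps and should compensate for much of that, although imperfectly. We would need a severalfold difference in their recoveries to choose the wrong calibration range, whereas a difference of tens of percent is more plausible. The result also fits the usual peak of roughly 1–2 μg/mL after this dose.

Could something else supply the signal? Clean predose blanks argue against endogenous interference. They cannot exclude metabolites, but the hydroxylated and glucuronide products are more polar and normally elute earlier on a reversed-phase column, so they are unlikely to account for the peak.

We can conclude that total diclofenac averaged roughly 1.5 μg/mL at the sampled times, which is good enough for planning. A range of about 0.05–5 μg/mL would allow for individual variation and missed peaks, extended downwards if we need late samples. For the later quantitative study, we should spike standards into whole plasma and establish recovery during validation.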